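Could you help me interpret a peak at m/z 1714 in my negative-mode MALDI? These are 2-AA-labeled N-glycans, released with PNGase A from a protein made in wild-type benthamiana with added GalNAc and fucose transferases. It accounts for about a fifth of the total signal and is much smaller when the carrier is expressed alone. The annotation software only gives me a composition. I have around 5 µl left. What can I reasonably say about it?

The mass fits deprotonated, 2-AA-labeled Hex3HexNAc4Fuc1Xyl1 (1714.6). Its increase with your transferases favors a single LacdiNAc (LDN) arm on a xylosylated, fucosylated core. However, native GnGnXF has the same mass and probably contributes.

For now, report it as "consistent with LDN", with the fifth describing signal from all isomers. It doesn't establish LDN-F, since the lone fucose is probably on the core. Look for that at 1860.7. Check 1657.6 too, since some fucosyltransferases also yield fucosylated GlcNAc without GalNAc, which should be reported separately.

I'd digest 1 to 2 µl with a GlcNAc-specific β-N-acetylglucosaminidase, using carrier-only glycans as the control. GnGnXF drops to 1308, while LDN stays at 1714. In a second 1 µl digest, also include a broad hexosaminidase, which removes both sugars. Anything left at 1714 after complete digestion suggests LDN-F without core fucose. Alternatively, try positive-mode MS/MS on the existing spot, where a strong 407 fragment from the protonated precursor supports LDN without using more sample.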